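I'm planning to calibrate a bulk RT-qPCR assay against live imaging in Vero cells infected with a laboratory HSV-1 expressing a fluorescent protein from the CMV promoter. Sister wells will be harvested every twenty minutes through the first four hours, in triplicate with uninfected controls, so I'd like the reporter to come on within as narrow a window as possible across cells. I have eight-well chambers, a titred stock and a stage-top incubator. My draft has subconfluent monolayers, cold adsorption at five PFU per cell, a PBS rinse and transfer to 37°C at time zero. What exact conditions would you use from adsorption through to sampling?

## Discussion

Cold adsorption aligns attachment and roughly aligns entry, but fluorescence also requires capsid transport, genome release, transcription and protein maturation. At five PFU per cell, over 99% of cells should be infected, so missed cells matter little. Rinsing limits late attachment, and Vero cells make no type I interferon.

The doubtful step is that genomes entering together begin expression together. With few active genomes per cell, differences in dose and transcriptional initiation could spread onset over hours, much of the sampling window. Triplicate bulk measurements would still agree closely. More genomes should shorten the wait for the first to fire, and modest warming should accelerate the subsequent steps. The benefit of higher multiplicity is quite likely, while that of warming is less certain. Both alter kinetics, which is acceptable for calibration if imaged and harvested wells match.

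The suggested conditions are therefore 50 PFU per cell and 39°C after adsorption. Grow cells to about 80% confluence and count a spare well. Chill for ten minutes, then adsorb in 100 µL of cold HEPES-buffered medium per well for one hour at 4°C, rocking every fifteen minutes. Rinse twice with cold PBS. At time zero, add 300 µL of 39°C imaging medium containing 2% serum and transfer to prewarmed, humidified incubators with 5% carbon dioxide.

Image every ten minutes, continuing to six hours to catch late cells. Lyse three infected and three mock wells directly at zero and every twenty minutes through 240 minutes, then extract with DNase treatment. One chamber per time point means thirteen chambers, plus one for imaging. Expect fluorescence to trail RNA.

Two precautions are worthwhile: verify matching liquid temperatures in both incubators, and first image these conditions against the draft to confirm tighter onset without early rounding.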